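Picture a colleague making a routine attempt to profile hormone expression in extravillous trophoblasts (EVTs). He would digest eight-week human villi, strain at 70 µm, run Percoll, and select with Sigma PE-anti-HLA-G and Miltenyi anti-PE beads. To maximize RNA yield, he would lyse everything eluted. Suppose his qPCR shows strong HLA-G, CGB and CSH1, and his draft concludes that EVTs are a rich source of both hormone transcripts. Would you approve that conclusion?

The CGB claim is not yet supported. This preparation carries over syncytiotrophoblast fragments, to an extent that isn't established, and they are rich in CGB. Strong HLA-G supports the presence of EVTs without showing which objects supplied the other transcripts. CSH1 does not prove contamination either, since EVTs can express it.

He needs a fresh eluate with an aliquot reserved for Hoechst staining. He should examine about 600 objects, looking for bodies roughly 25–80 µm wide with 5–15 nuclei in one cytoplasm, and discounting cell clumps. Seeing none would put fragments below about 0.5%, though a transcript as abundant as CGB would still deserve caution.

If he sees any, he should pick the smaller, single-nucleus cells with a pipette under the microscope, confirm high HLA-G and MMP2, and run CGB qPCR beside whole eluate. Picking is workable for this small comparison, although its practicality for bulk harvests is unknown.

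Hold the draft for now, and approve the CGB claim if expression stays high in confirmed mononucleated EVTs.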